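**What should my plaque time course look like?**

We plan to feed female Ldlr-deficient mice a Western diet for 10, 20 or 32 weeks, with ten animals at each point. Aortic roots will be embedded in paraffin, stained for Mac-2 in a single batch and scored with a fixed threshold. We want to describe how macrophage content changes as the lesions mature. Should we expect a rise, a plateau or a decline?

**Best answer**

You're following a changing population through a single identifying feature. Members without that feature get recorded as absent, so a change of character can pass for a disappearance.

Bacterial genome screens have the same weakness. A database search can miss the *ail* gene in *Yersinia enterocolitica* strains that carry it, probably because the reference version is too different, while hits for other genes make the search look healthy.

Your search term is Mac-2, or galectin-3, and bright cells tell you nothing about those it skips. In Apoe-deficient mice it labels a shrinking share of macrophages as plaques advance, and can miss most in late lesions. Statin treatment pushes the share back up. I can only suspect the same in your strain and site, but I'd expect your curve to flatten or fall too soon, suggesting that macrophages have gone when they're still there.

Measure the total with CD68, co-staining for Mac-2 and nuclei. Count entire plaques in three to five sections per mouse, and divide double-positive cells by all CD68-positive cells. If my suspicion is right, that fraction should decline with time. Plot it separately, and use the CD68 curve for macrophage content.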